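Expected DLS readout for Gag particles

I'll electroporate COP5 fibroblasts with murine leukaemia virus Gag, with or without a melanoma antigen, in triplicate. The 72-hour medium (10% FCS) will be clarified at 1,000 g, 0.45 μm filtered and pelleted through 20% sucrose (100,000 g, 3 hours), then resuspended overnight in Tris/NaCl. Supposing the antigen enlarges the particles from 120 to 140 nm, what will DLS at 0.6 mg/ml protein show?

DLS estimates hydrodynamic diameter from diffusion and weights each particle by how much light it scatters. Growing from 120 to 140 nm slows diffusion by about 14%. DLS could not separate those sizes within one mixture, but you are measuring separate preparations, and repeatability for a reasonably uniform sample is typically a few nanometres.

The main thing to weigh is material carried over from the 10% FCS and the cells. To hide the shift, it would have to supply much of the scattering. The sucrose cushion leaves behind most soluble protein and lipoprotein, and residual albumin scatters very little beside a particle of this size. Some extracellular vesicles will co-pellet, but Gag buds efficiently and makes dense, strongly scattering particles, so with reasonable expression these should dominate. Both preparations also share the serum background, which should mainly broaden the peaks and trim the difference slightly. At 0.6 mg/ml, there should be ample signal, with particles occupying well under 1% of the volume.

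Expect one main, moderately broad peak per preparation, near 120 nm for Gag alone and near 140 nm with the antigen. Intensity weighting may put both readings somewhat higher, and the distributions will overlap considerably, but the triplicates should show an increase in mean diameter of roughly 20 nm.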